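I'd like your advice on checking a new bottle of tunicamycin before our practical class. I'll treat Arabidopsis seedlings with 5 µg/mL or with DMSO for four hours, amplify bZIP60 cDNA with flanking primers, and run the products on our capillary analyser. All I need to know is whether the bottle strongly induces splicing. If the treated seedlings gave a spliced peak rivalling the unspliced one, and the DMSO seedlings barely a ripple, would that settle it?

The usual approach is to compare uncorrected treated and mock traces, and its flaw is that a faint peak appears at the spliced position even without splicing. That matters when someone wants to measure a trace of splicing or claim activity in untreated plants, and those jobs need a genomic DNA background. You are asking about a large peak against a nearly flat mock. A faint background cannot account for that difference, so the ordinary comparison is right for you.

Grow both sets of seedlings together, give the mock the same volume of DMSO, and harvest them at the same time. Use equal amounts of RNA, amplify under identical conditions, and display the traces on a common scale. You need no subtraction or standard curve, and an ordinary gel that resolves the two products would serve too.

If you see the contrast you describe, record strong induction relative to mock and use the bottle for the class. If you don't, repeat with a stock known to work before handing it out.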